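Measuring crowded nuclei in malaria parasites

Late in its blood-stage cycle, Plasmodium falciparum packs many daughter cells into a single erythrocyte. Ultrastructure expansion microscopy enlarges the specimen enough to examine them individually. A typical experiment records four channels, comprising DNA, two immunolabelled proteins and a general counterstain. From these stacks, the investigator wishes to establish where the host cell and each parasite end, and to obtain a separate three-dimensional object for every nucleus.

Most workers would first dilute an NHS ester counterstain in plain PBS, reasoning that bovine serum albumin (BSA) would compete for an amine-reactive dye. This displays protein-dense structures such as rhoptries and centriolar plaques, but sacrifices membrane contrast. With 3% BSA in the diluent, DyLight 488 NHS ester instead traces the erythrocyte membrane, parasite plasma membrane and nuclear envelope. Experiments needing both views require separate gel pieces.

Fix intact infected cells in 4% formaldehyde, then anchor, embed, denature and expand them. Return the gels to PBS, block for 30 minutes in 3% BSA, incubate with primary antibodies and wash.

The next solution determines the outcome. Prepare the ester at 10 µg/mL in 3% BSA/PBS, along with DAPI and the secondary antibodies. Earlier blocking is no substitute, because a blocked gel stained in plain PBS still displays protein density. Shake gently in darkness for 2.5 hours at room temperature. Give three 10-minute washes in PBS with Tween-20, and re-expand in water.

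Acquire Airyscan or equivalent stacks at intervals of 0.2–0.3 µm. Subtract the ester channel from DAPI to sharpen the divisions between adjacent nuclei, generate surfaces with an automatic threshold, and examine them for merges and splits. The resulting volumes are still DNA-based. Report them as expanded or divide by the measured linear expansion factor cubed, about 91 for 4.5-fold expansion.

The supporting evidence is narrow and the contrast gain unquantified, so test both diluents on pieces of one gel before staining a batch. Look in single slices for host outlines, parasite boundaries and nuclear rims, disregarding overall brightness, and confirm that subtraction spares nuclear interiors. Record the diluent for every image. Since the mechanism is unknown, the signal cannot be called lipid-specific. Subtraction has been shown for nuclei in segmented schizonts; automated whole-cell segmentation and other dyes, fixatives or organisms require separate validation.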